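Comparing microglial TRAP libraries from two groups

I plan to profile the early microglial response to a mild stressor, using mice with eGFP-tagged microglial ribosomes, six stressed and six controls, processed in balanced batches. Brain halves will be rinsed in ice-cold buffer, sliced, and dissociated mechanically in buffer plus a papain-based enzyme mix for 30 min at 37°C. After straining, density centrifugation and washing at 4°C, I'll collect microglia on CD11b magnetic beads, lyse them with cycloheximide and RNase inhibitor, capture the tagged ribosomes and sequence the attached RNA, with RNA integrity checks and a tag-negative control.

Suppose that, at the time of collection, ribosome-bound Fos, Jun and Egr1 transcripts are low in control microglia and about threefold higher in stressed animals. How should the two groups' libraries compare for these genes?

The microglia spend 30 minutes alive at 37°C amid damaged tissue, which is ample time to transcribe Fos, Jun and Egr1 and load them onto ribosomes. This induction can reach tenfold or more, and cycloheximide at lysis comes too late. Balanced batches share the artefact but cannot remove it: as a rough illustration, adding 20 units to starting levels of 1 and 3 gives 21 and 23. Neither RNA integrity nor the tag-negative control would reveal this.

Both groups' libraries will therefore probably show high levels, with the threefold difference compressed or lost. To preserve it, skip dissociation and capture the tagged ribosomes directly from tissue rapidly homogenised in cold buffer containing cycloheximide.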